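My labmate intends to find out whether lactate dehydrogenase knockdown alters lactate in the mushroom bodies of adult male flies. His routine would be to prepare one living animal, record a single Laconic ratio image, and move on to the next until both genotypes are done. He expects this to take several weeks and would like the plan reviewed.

He is paying for live preparations without using their dynamics. In these mushroom bodies, Laconic still reports genotype differences after brief cold fixation: the knockdown raises γ lobe YFP/CFP, which means less lactate. Live imaging becomes necessary if he wants to claim a difference at rest. For his present question, he should dissect knockdown and background-matched brains in PBS, fix them identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount them. He should then compare ratios corrected for background and autofluorescence, reporting a relative difference in fixed tissue.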